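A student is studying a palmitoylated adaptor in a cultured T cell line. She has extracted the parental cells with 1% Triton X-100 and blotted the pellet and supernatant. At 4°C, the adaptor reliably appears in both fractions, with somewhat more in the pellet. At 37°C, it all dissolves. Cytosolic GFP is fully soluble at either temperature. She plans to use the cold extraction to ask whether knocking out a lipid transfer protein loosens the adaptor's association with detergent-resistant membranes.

Start with what the bands measure. Let N be the amount of adaptor and f the fraction that resists detergent at a given temperature. With equal loading and linear detection, the pellet signal is P = kNf and the soluble signal is S = kN(1 − f), where k is a detection constant. Therefore P/S = f/(1 − f), and the amount cancels.

Warming lowers f, and weaker association makes it fall at lower temperatures. If f is near one for both lines in the cold and near zero for both in the warm, neither condition separates them. Such proteins need an intermediate extraction, with 20°C as a first guess.

Here, the parental adaptor is already partly dissolved at 4°C. The cold measurement is off its ceiling, so weakening can lower P/S directly. The student should proceed as planned.

1. Wash mid-log cells of each line, including cytosolic GFP controls.
2. Suspend them at 10⁷/mL in 150 µL of PBS containing 1% Triton X-100, prechilled to 4°C, for exactly 10 minutes. Hold the temperature steady, and run a parallel set at 37°C.
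3. Centrifuge for 5 minutes at 1,000 × g, collect the supernatant, and take up the pellet in 150 µL of the same buffer.
4. Clarify the supernatant for 10 minutes at 17,000 × g at the temperature used for extraction.
5. Mix each fraction with 50 µL of 4× sample buffer, heat for 5 minutes at 95°C, and load 35 µL.
6. Compute P/S from background-subtracted bands, and apply Welch's t-test to the cold ratios from three or more biological replicates.

The warm samples check for aggregation or cytoskeletal binding, GFP checks lysis, and microscopy should confirm membrane localization. A reduced ratio would show weaker detergent resistance, although it would neither identify the mechanism nor prove a change in rafts in living cells.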